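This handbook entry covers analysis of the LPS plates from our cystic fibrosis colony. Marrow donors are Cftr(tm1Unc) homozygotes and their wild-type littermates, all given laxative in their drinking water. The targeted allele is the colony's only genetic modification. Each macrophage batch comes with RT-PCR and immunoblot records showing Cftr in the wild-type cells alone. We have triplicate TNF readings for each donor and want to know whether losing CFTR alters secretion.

The usual first move is to compare genotypes directly, and here that is right.

1. Accept the mutant cells as deficient. Hidden CFTR is a concern in gut-corrected mice, whose macrophages express the human rescue transgene. This colony carries no transgene, and its cells have been checked.
2. Average each donor's wells, because the mouse is the experimental unit.
3. Compare mutants with littermates, since they share background and treatment. Report the difference as the effect of the knockout, with a confidence interval to show its precision.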